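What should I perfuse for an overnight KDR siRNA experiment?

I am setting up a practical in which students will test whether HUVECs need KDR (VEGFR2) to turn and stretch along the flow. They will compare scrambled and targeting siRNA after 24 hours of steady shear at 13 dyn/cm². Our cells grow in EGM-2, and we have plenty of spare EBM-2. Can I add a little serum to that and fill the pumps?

Best answer: Get some M199. VEGFR2 knockdown suppresses turning and stretching in M199, but leaves both intact in EBM-2, so your students would decide the receptor doesn't matter. The basal medium itself makes the difference, through an unknown mechanism.

M199 with 2% fetal bovine serum and 1% penicillin/streptomycin is enough, without growth supplement or heparin. Use your spare EBM-2 for a parallel scrambled and knockdown pair, matching donor, additives and shear. Check silencing and monolayer integrity in each, and have students compare both media before calling anything dispensable.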